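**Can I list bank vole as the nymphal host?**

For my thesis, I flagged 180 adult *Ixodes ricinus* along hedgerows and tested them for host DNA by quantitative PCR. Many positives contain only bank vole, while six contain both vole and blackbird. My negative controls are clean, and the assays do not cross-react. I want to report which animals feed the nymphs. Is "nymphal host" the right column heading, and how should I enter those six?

**Best answer:** Head it "larval or nymphal meal, stage unresolved." Larval host DNA can outlast both molts and may be detected about as often as the nymphal meal. Your vole-only adults could therefore be showing their first meal while the assay missed their second. Enter both hosts for those six, since they may be two real meals, and don't order them by signal strength. Naming nymphal hosts takes independent evidence. Carryover findings are few and inconsistent between labs, so they may not apply everywhere. Check your site by collecting nymphs from animals.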